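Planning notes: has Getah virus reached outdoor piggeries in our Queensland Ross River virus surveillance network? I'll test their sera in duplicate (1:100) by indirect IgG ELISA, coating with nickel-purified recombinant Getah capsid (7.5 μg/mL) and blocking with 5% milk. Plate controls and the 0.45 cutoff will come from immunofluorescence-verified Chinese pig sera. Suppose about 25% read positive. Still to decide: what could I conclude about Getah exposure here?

I'll follow the antibody from the pig to the plate. An outdoor pig in Queensland is bitten by mosquitoes that may carry Ross River virus, which infects pigs and is a close relative of Getah in the Semliki Forest complex. It then makes IgG against the viral proteins, including capsid, which is well conserved between these viruses.

I dilute that serum 1:100 and add it to Getah capsid. Antibodies against shared epitopes bind, the milk does nothing to stop this specific binding, and the conjugate reports them just as it would Getah antibodies. Meanwhile, the antibodies that best distinguish the viruses, those against the E2 envelope protein, go out with the wash. Could cross-reaction be large enough to matter? If a quarter to a half of the pigs had met Ross River virus and most of those crossed the cutoff, I could get my entire 25% without any Getah. That is plausible for outdoor herds in an endemic area.

Next, the absorbance is compared with 0.45. That threshold comes from Chinese pigs, whose negatives would not have been exposed to Ross River virus, so it says nothing about specificity against my main competitor. Antibodies to expression-host proteins carried through nickel purification could add some positives too, but I expect that to be secondary, and a mock antigen well would reveal it.

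I could conclude only that about 25% of the sera react with an alphavirus capsid, most likely because of Ross River exposure. I could not say that Getah has arrived. I would test the positives and some negatives by side-by-side neutralisation against Getah and Ross River viruses, ideally including Barmah Forest virus. I would require at least a fourfold higher Getah titre and treat similar titres as unresolved. Before reporting an incursion, I would seek sequence-confirmed Getah RNA from pigs or mosquitoes.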